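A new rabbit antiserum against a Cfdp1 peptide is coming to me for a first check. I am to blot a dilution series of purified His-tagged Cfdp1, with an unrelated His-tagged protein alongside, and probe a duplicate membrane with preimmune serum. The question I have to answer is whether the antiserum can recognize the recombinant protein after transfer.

I would be wary if I were picking the endogenous band out of a lysate. There, even two antibodies can agree on a wrong band near a tagged standard, and I would want a verified knockdown probed against unrelated regions.

But my lanes contain purified protein, and I am asking only about recognition. A tagged standard is exactly right for that, so I will run the blot as planned. If the Cfdp1 signal follows the dilution, while the unrelated protein and preimmune membrane stay blank, I will record that the antiserum recognizes recombinant Cfdp1.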